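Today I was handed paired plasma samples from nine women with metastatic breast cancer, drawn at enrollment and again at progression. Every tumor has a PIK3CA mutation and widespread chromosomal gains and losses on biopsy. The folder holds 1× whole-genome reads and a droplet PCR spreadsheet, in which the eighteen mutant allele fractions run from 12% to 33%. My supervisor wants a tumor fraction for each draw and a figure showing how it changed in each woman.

These data arise when dying tumor and normal cells release DNA into the blood. The PCR counts mutant molecules at one site, while sequencing picks up extra or missing reads wherever the tumor has gained or lost chromosome segments. Both signals grow with the tumor's share of the DNA.

Interpretation gets difficult when the mutation is barely seen or absent. One silent locus cannot rule out substantial tumor DNA, and ichorCNA may either flatten out around 5% or drop to zero at low burden. With draws like that, I would need to establish our floor from held-out healthy donors and known low-burden patients.

My lowest allele fraction, though, is 12%, which suggests a tumor fraction around 24%. There are no negatives to explain, and these tumors have plenty of copy number signal. I can run the routine analysis.

1. I will align the reads, remove duplicates and poorly mapped reads, and count what remains in 1 Mb windows.
2. I will run ichorCNA with its usual initialization, correcting for GC content and mappability and using our existing normal panel.
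3. I will look over each profile and confirm that the chosen ploidy makes sense beside the biopsy and the woman's other draw. A switch between competing solutions could masquerade as a change in burden.
4. I will compare each estimate with twice the allele fraction. I expect only rough agreement, because gains at PIK3CA alter that relationship, so local copy number is the first thing to check in any mismatch.
5. I will tabulate the eighteen estimates, subtract enrollment from progression, and draw one connecting line per woman on an axis from 0 to 100%.

Once the fits pass those ordinary checks, I will report the estimates as they stand.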